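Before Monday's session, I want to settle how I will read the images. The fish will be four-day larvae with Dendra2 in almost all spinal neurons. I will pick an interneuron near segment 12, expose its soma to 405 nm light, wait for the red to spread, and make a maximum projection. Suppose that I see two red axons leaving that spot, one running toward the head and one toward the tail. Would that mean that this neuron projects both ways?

It would not establish that. With cells packed this closely, 405 nm light can convert a second soma above or below mine. In projection, two neurons with one axon each could look like one neuron with two. I need to reslice the stack from the side and follow each axon to its origin.

For a cleaner mark, I can try primed conversion, which can label one larval spinal neuron with negligible signal next door, without modifying the confocal. I should copy the working setup, with the 60x NA 1.30 silicone objective and both lasers on at once: 473 nm at 2–4 µW and 635 nm at 1–2 mW at the sample. The scan covers a 4–5 µm circle, at 2 µs per pixel, for several seconds to a minute. Confinement worsens with depth, so the cell goes near the coverslip.

First I will convert several cells each way in a spare fish, at the same working depth and equal, unsaturated red brightness, so that a faint mark cannot pass for a confined one. If only blue plus red gives clean side views, I will switch. I will call a neuron bidirectional when both axons come from a lone red soma.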